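Dear student,

A gene knockout is meant to show how cells manage without a protein. Yet an edit that wrecks the start of the coding sequence can leave some being made, probably from a later starting point, and its faint staining gets dismissed as background. Small changes often weaken what they are supposed to abolish. Now consider your plan.

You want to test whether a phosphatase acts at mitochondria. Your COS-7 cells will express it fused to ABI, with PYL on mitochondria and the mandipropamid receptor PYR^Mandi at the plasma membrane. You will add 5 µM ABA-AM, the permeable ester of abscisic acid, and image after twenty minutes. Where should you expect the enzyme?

PYR^Mandi is your edited gene: an abscisic acid receptor, altered and presumed silent. Its pocket probably keeps some affinity for the old ligand, so expect strong mitochondrial recruitment and weak recruitment to the plasma membrane. You could credit mitochondria with an effect produced at the cell surface.

At 5 µM, ABA-AM makes PYR^Mandi bind ABI even with PYL competing, whereas mandipropamid does not detectably activate PYL. Unlike a leaky gene, this problem shrinks with dose. Start at 200 nM ABA-AM, where off-target binding is below 10% and PYL still recruits within ten minutes. Then measure ABI colocalization with both anchors, before and after treatment.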